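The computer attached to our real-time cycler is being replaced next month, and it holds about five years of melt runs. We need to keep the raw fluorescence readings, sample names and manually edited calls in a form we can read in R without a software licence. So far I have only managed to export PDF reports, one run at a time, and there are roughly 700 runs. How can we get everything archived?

Copy all the native run files now, then batch export to text or RDML while the licensed software still works. If the runs live in a database, use its backup tool. Ask IT to image the disk and keep the old computer until the archive is verified.

The export route depends on your instrument, so try these in order:

- Look for batch export, sometimes available only with no run open. Ask the vendor about command-line tools too.
- Open a copied run with 7-Zip. Some formats, including Applied Biosystems .eds, are zipped text, XML or JSON that R can parse.
- Automate the clicks with AutoHotkey or Power Automate Desktop. Failing that, manual export at three minutes per run takes about 35 hours.

Pilot five runs of different ages, including some with edited calls. You need fluorescence against temperature (not just derivatives), sample names and final calls, often as separate exports. Check the edits especially, since reanalysis can reset them and RDML may omit them. If they survive only in PDFs, extract them with pdftools.

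Read the exports with readr or the RDML package, join by run and well, and save as CSV. Finally, reconcile run counts, compare about 20 runs with the originals on screen, and store everything in two places.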